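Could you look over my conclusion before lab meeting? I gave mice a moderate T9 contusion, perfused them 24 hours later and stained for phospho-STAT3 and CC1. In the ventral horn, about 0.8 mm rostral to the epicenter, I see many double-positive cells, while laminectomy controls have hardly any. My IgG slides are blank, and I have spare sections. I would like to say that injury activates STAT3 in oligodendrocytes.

Those cells may be neurons, which can acquire CC1 labelling in grey matter within a day of a nearby contusion. Neither laminectomy controls nor IgG would reveal that. Stain your spare sections for phospho-STAT3, CC1, NeuN and SOX10 together. The evidence for this problem is thin, so compare CC1 and NeuN overlap between your groups. Then check, mouse by mouse, whether the increase holds in cells with both CC1 and nuclear SOX10. For lab meeting, call the ventral horn cells unidentified and possibly neuronal, and reserve oligodendrocyte claims for white matter, where CC1 still works.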